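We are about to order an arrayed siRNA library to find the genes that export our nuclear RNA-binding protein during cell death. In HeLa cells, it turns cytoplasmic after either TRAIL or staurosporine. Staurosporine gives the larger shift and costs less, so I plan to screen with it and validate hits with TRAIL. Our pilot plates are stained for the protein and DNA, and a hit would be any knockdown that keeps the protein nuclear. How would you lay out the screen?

Run one more pilot before choosing the stimulus. The larger shift could be entirely nonspecific, in which case your screen would largely recover genes that delay death. Those could pass TRAIL validation too.

Stain for a soluble nuclear relative of similar size that is unlikely to share your protein's regulation. Image the pair with vehicle, TRAIL and staurosporine over matching time courses that begin well before rupture. After background subtraction, express each protein's integrated cytoplasmic intensity as a fraction of its whole-cell intensity. Look for changes exceeding the scatter among vehicle replicates, and verify them by fractionation.

Screen with a stimulus and time at which your protein moves while its relative stays nuclear, even if the shift is smaller. If the other stimulus moves both, drop it as a validation requirement, since it could reject real regulators. If neither is selective, postpone the order, because you do not yet have an assay for specific export.

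Keep both stains and a viability readout on the screening plates. One comparator is limited evidence, so check leading hits with a second.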